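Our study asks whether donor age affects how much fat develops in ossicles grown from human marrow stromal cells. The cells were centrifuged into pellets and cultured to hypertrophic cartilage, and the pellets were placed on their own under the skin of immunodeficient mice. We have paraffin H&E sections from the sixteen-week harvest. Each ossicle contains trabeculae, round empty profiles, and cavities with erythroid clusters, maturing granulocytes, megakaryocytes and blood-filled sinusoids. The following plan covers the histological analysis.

**Basis for identification.** Empty profiles are ambiguous in grafts delivered in Matrigel, where persisting gel can pass for adipocytes. Such grafts call for perilipin staining and Oil Red O on frozen tissue. Our pellets were implanted without any carrier, which removes that source of error. We will therefore identify adipocytes by standard morphology. The cavities already show several developing blood lineages around sinusoids, which separates them from an inflammatory infiltrate.

**Measurement.** A reader unaware of donor age will examine five evenly spaced sections per ossicle. The reader will trace each cavity and every rounded profile with a fine, intact border, excluding vessels and cutting damage. Percentage fat will equal 100 times total adipocyte area divided by total cavity area.

**Comparison.** We will average the ossicles from each donor, regress those averages on age, and give the slope with its 95% confidence interval.

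**Scope.** The outcome is fat content within marrow-like tissue. It does not establish whether the adipocytes are human or mouse, or whether the cavities sustain functional stem cells.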